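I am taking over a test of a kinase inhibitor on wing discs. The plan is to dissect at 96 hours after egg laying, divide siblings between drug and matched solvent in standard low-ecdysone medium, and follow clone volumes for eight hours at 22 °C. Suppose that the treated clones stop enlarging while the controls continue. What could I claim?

Whenever growth stops in an explant, I have to ask whether the medium suits the tissue, since a dish may leave inhibitors that an animal would remove. Discs taken at about 72 hours can slow in this recipe, probably through adenosine, and adenosine deaminase is recommended for their long-term culture.

The concern depends on using discs younger than the recipe was meant for. Mine are a day older, the kind it was developed on, and such discs can grow without the enzyme.

I'll make the ordinary medium with 20 nM ecdysone and compare hourly volume growth between the groups. A consistent halt in the treated discs alone would let me say that the compound inhibits their growth in culture.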